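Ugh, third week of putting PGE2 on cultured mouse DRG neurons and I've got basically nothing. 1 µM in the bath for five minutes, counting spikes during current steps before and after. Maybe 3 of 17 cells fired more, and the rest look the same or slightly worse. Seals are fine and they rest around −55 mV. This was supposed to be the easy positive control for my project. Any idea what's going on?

My best bet is that you're sampling a mixed population and, if this is conventional whole-cell, washing out the signalling in the cells that could respond. Only a subset of DRG neurons sensitise, and 1 µM for five minutes should be enough. I'd check these in order:

- Cell selection may be diluting the effect. Stick to somata under about 25 µm, and apply 1 µM capsaicin at the end so you can analyse TRPV1-positive cells separately. See whether your three responders were among the smallest.
- Dialysis weakens the cAMP/PKA pathway, which would also explain the cells that got worse. Use perforated patch with about 240 µg/mL amphotericin B, or include 4 mM MgATP and 0.3 mM GTP and start the drug within a few minutes of break-in.
- Steps can hide sensitisation, because many cells fire once however hard you push. Measure rheobase and use a one-second ramp, set to give two or three spikes at baseline, from a consistent potential near −60 mV.
- The PGE2 may have degraded. Dilute it daily from a fresh 10 mM stock in ethanol or DMSO, stored in aliquots at −20 °C or below.

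The quickest way to separate these is to follow fresh PGE2 with 10 µM forskolin in a few small cells. If only forskolin works, suspect the PGE2 or its receptors. If neither does, suspect washout or the readout, after confirming with high potassium that your solutions reach the cell. Record at about 24 hours in culture, and reduce NGF if baseline firing is already high.

If it's still patchy, pretreat coverslips with PGE2 or vehicle for 10 to 20 minutes, keep it in the bath, and compare groups just after break-in. You'll need more cells, perhaps 15 to 20 per group across several mice, but you avoid rundown. Potentiation of calcium responses to 30 to 100 nM capsaicin is another good positive control.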